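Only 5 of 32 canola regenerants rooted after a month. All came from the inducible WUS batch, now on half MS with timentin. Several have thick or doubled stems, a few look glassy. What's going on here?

Most likely WUS is still active, through inducer carryover or leaky expression. Thick or doubled stems suggest fasciation from oversized meristems, a typical WUS effect, and such shoots often root badly. Leftover cytokinin is the next suspect, since it also suppresses roots and, along with humid vessels, causes glassiness. The more normal shoots may simply need auxin. Timentin is unlikely to be responsible.

I'd recut the 27 just below a node, removing all basal callus, and keep the most normal 2 to 3 cm tip. Put them on fresh half MS with 1% sucrose, 0.8% agar, timentin and 0.5 to 1 mg/L IBA, in vented vessels. Transfer again after a week to shed carryover, dropping the IBA if the bases start to callus. Expect roots in two to three weeks. Give the glassy ones 1% agar and let them make normal leaves first, though badly waterlogged shoots seldom recover.

The new growth is your easiest test. If it comes out normal, the cause was carryover or culture conditions. If it stays fasciated after two transfers, suspect leaky WUS or a lasting meristem defect. RT-qPCR for the transgene in young leaves, compared with your five rooted plants, will reveal a leaky promoter, though it won't help with a WUS-GR fusion, which is transcribed all the time. Failures clustering within particular events also point to leakiness.

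For valuable shoots that still refuse, root a normal side shoot, dip the base in rooting powder and try a peat plug under a dome, or graft onto a wild-type seedling to get seed. Drop persistently abnormal events, and pot up the five rooted plants now.

Next time, withdraw the inducer as soon as shoot buds appear, try a lower dose alongside, and allow two to three weeks of elongation with little or no cytokinin before rooting. Include some uninduced explants to help separate the effects of induction from those of the medium.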